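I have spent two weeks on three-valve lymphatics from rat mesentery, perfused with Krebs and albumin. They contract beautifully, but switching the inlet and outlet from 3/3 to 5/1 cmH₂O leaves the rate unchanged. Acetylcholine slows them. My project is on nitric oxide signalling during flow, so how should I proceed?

Your vessels are probably fine. Segments with three or four valves rarely respond to that gradient, most likely because shear is too low. Cut two-valve segments, most of which do respond. If you must keep the length, put 1 mM L-arginine in the luminal solution and describe the resulting inhibition as enhanced. Arginine often overrides 100 µM L-NAME, so test nitric oxide dependence in separate two-valve vessels without it, comparing flow responses before and after 20–30 minutes of blockade. This advice rests on limited data, so try a few preparations first.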